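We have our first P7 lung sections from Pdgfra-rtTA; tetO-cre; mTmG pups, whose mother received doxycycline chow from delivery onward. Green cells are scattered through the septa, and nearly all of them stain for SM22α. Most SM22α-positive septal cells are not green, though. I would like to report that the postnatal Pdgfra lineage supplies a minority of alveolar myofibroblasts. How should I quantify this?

A cell turns green only if it, or an ancestor, expressed rtTA while receiving enough doxycycline to induce Cre. Your pups got their drug through milk, which probably delivers too little. The unlabeled myofibroblasts may therefore belong to the very lineage you are tracing.

First stain spare sections for PDGFRα and count the fraction of positive cells that are green. Your high SM22α proportion cannot substitute for this, because sparse labeling could give the same proportion.

Then repeat the trace with the pups dosed directly. After a pregnancy on ordinary chow, give each newborn 100 mg/kg doxycycline intraperitoneally at P0. For a 1.3 g pup, that means 13 µL of a 10 mg/mL solution in sterile saline, through a 30-gauge or finer needle. Keep the mother on 625 mg/kg doxycycline chow until P7, and include undosed controls of matching genotype.

The gain is said to be large but has not been put in figures, so compare coverage with your existing sections. Estimate the lineage's contribution only once coverage is high.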